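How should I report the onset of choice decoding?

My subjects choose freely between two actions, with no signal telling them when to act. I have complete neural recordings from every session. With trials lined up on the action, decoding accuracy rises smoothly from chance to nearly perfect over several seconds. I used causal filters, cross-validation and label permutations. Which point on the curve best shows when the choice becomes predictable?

A slow signal remembers its state, so trials that differ at the action also differ for some time before it. That holds even if the signal visits those states constantly and only rarely, at random, triggers anything. Your rise may therefore reflect the signal's relaxation time, and no point on it establishes predictability. All three of your safeguards pass because the difference between the selected trials is real.

Return to the full recordings and place past-only windows on a regular grid across the waits. For several horizons, predict whether action A, action B or nothing follows, without rebalancing the test set or regrouping by time to action. On held-out blocks, subtract your model's log loss from that of a model lacking neural input. Score choice apart from timing, and report horizons with a reliable gain.

To assess your existing curve, fit a state-transition model to the activity. Simulate it, letting choice-associated states trigger actions only when an independent random gate opens, tuned to your event rate. If aligned decoding rises similarly, your onset does not demonstrate an early decision.

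This reasoning comes from simple models and does not rule out real prediction in your data.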